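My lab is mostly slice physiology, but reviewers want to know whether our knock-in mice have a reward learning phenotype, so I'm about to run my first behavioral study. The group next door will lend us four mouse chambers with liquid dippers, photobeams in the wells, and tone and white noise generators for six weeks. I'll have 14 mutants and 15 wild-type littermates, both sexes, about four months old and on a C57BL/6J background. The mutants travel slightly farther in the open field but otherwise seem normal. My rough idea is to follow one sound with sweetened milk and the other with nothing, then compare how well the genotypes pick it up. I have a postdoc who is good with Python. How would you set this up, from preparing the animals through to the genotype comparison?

Your idea is a standard Pavlovian discrimination and fits six weeks well. Before the loan starts, get approval for food restriction, handle the mice for a week, and bring them gradually to 85 to 90% of their own baseline weights. Weigh daily, feed after sessions, and offer the milk in the home cage twice. Sweetened condensed milk diluted about 1:2 with water works well.

Run eight squads at consistent times, balancing genotype and sex across boxes, with the operator blind. Test beams and dippers daily. Begin with two or three days of dipper training, about 20 to 30 unsignaled rewards each, until mice collect at least 80% promptly.

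Then give everyone 15 daily sessions with 12 trials of each sound in mixed order, no more than three alike in a row. Use 10-second cues and variable intervals averaging 90 seconds, making sessions about 40 minutes. Raise the dipper for 5 to 10 seconds when the rewarded cue ends, so anticipation is separate from drinking. Set both sounds near 70 to 75 dB, with the tone around 4 to 8 kHz because B6 mice lose high-frequency hearing early. Counterbalance the rewarded sound within genotype and sex. Spare weeks can go to reversal, which may reveal subtler deficits.

Have your postdoc save every event timestamp and verify the analysis on a dummy session. Plan beforehand to report time in the well, entries and reversed latency (10 seconds minus latency, zero for no response). Animals can show learning by staying longer, visiting more or arriving sooner, so a restless mutant could look impaired on time alone. Add a composite: z-score each trial measure within mouse, pooling cues and sessions, and take that mouse's first principal component, signed toward approach. This is a provisional rat method, so check that it tracks each mouse's clearest raw measure.

For each score, fit a mixed model with genotype, cue, session and their interactions, plus sex and sound assignment, with random intercepts and slopes by mouse. Genotype by cue tests overall discrimination, and its interaction with session tests learning rate. A difference confined to one raw measure suggests response style, while one that persists in the composite better supports a learning phenotype.

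Report baseline entries and time from the 10 seconds before each cue, rewards collected and a free milk consumption test to help separate learning from activity and motivation. Show individual curves and confidence intervals, since these numbers reliably detect only large differences, around one standard deviation.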